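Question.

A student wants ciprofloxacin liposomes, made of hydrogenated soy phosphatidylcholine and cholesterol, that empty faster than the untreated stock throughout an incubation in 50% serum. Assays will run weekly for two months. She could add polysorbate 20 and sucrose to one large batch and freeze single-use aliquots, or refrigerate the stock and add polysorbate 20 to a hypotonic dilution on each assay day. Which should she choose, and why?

Model answer. The options differ in whether a change of physical state comes between formulation and use. Such a step can preserve a carrier while altering its contents. Since dissolved cargo drives release, anything that solidifies the cargo can slow its escape.

Freezing does this to encapsulated ciprofloxacin, which crystallises. Some drug also leaks during freeze-thaw, so the aliquots would give a high first reading that she might mistake for rapid release. In fact, at up to 0.1% polysorbate 20, the remainder leaves at roughly half the unfrozen rate.

Changing surfactant is no dependable rescue. Brij 30 also survives freezing but mainly adds a burst, and polysorbate 80 agglomerates the lipid despite sucrose, for reasons that are unknown.

She should take the second option, adding 0.2–0.4% polysorbate 20 under hypotonic conditions and never freezing the preparation. To confirm the acceleration, she should measure percentage free drug at zero and thirty minutes, calculate 100 × (R30 − R0)/(100 − R0), and compare this with the untreated stock.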